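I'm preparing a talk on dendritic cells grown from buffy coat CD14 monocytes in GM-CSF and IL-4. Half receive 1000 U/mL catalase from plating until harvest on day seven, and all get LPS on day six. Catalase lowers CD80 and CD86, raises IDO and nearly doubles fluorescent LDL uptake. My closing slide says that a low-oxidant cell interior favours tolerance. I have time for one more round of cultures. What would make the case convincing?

Use that round to test the slide, because the direction may be backwards. After a week with catalase, these cells can show around one and a half times the control oxidant signal despite having less peroxide around them. They seem to increase their own production.

Divide each donor's monocytes into six conditions: vehicle, MitoQ and DPI, each with and without catalase. Begin at 20 nM MitoQ and 10 µM DPI, and include lower doses so you can choose one that suppresses oxidants while sparing viability.

At harvest, measure medium H₂O₂ using Amplex UltraRed plus peroxidase, and run CellROX on the matching cells. Remove each condition's unstained background from its median and take the catalase/control ratio by donor.

Then examine the phenotype. If suppression brings CD86 back up and LDL uptake and IDO down, your slide should implicate increased intracellular oxidants. If it imitates or amplifies catalase, oxidant loss remains plausible.

The rise is not widely confirmed, so rely on your paired measurements. Avoid naming an intracellular species or source, since CellROX and DPI are too unspecific.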